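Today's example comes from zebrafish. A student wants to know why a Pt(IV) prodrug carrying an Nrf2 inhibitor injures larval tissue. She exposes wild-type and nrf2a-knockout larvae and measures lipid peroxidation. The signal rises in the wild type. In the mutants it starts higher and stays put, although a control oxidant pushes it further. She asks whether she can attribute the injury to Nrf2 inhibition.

A prodrug's signal depends on how much gets activated, as well as on what the payloads do. Pt(IV) releases its payloads upon reduction, and Nrf2 helps supply cellular reductants. Her mutation could therefore remove the target and leave the drug unopened. Her oxidant rules out a ceiling, but the high baseline fits either story.

So what should she do? She gives both genotypes vehicle, prodrug, cisplatin, inhibitor, and cisplatin plus inhibitor at matched doses. Cisplatin skips reduction, so if it works in mutants where the prodrug fails, delivery is suspect.

Now comes the deciding measurement. At several times, she measures total platinum in washed larvae for uptake, and intact prodrug and freed inhibitor by LC-MS for release. Similar uptake with less release means impaired activation. If both match, Nrf2 dependence gains support.

Could she just measure glutathione? No, because protein cysteines can do the reducing. Laboratories disagree about glutathione's role, and fish may differ from cultured cells, so she must check in her larvae. Meanwhile, she can say only that the mutants did not respond.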